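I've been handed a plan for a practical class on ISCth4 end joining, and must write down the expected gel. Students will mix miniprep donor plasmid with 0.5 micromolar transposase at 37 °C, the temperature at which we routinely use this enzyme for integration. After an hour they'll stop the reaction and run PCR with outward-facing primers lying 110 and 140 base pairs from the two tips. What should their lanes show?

A thermophile's enzyme might seem to need more heat, but this one already works for us at 37 °C.

That reassurance comes from integration, though, and I'm being asked about an earlier step. Success at one stage shows that a protein is alive without showing that it has the substrate it needs for another. The best physical form of the DNA can change along the way.

A miniprep is largely supercoiled. That favours ISCth4 integration when the plasmid is the target, but as a donor it gives no detectable Figure-eight junction, whereas linearized plasmid gives a robust band. It may be harder to bend a supercoiled end into the active site, though this hasn't been tested. The evidence is from one construct and gives no fold difference, so I can't rule out a trace. My prediction is nevertheless an empty lane, from which the class would conclude that the enzyme can't join ends.

I'll change the materials before writing the answer sheet. The donor gets one backbone cut, sparing both ends and their flanks, before anyone adds transposase. Each pair will use that as the main reaction, with equal supercoiled donor for comparison, cut after stopping. One-ended linear donor and no-protein tubes complete the set, and I'll confirm the incubation time beforehand with a time course. The expected product is 110 plus 140 plus a 6–8 base pair spacer, or 256–258 base pairs, in the lane whose donor was linear from the start.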